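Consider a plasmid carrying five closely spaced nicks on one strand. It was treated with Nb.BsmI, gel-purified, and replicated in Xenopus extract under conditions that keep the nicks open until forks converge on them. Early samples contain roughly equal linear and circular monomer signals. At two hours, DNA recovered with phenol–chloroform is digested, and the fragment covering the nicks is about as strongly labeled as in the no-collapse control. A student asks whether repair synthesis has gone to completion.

Tandem nicks are a concern when they are made by Cas9 nickase that remains in the reaction. Such arrays can suppress completion, probably because the enzyme stays attached. These circles were nicked with a conventional endonuclease and then purified, so that concern does not apply, and the ordinary calculation is appropriate.

The collapsed fraction is f = 2L/(L + C), where L and C are the early linear and circular signals. Equal signals put f near one. Without repair, the spanning fragment should reach 1 − f/2 of the control value, or about half, assuming comparable replication efficiency.

The student should divide the spanning signal by that of a control fragment, then by the corresponding ratio in the no-collapse reaction. Slightly shortened products belong in the total, since repair within an array often deletes repeats. A reproducible value near one lies well above the baseline and means that most broken daughters completed synthesis. The straightforward reading is correct, and no new substrate is needed. Whether the original sequence was preserved is a separate question.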